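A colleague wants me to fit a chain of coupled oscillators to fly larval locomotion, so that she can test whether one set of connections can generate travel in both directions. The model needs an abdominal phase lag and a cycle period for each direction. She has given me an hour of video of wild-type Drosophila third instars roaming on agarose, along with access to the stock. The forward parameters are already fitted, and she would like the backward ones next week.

The fit depends on having a real backward rhythm to measure. An hour of roaming probably holds well under a minute of reversal, mostly as single or paired waves. Parameters from those scraps would be too uncertain to test her connections. Prodding gives only a passing stimulus, so I will make new recordings with a floss tie left around the thorax, which elicits 3–10 backward waves at a stretch.

1. I will pull a single filament from dental floss and prepare an open overhand knot.
2. After rinsing and blotting a larva, I will work the loop over its head under magnification, stopping before the first abdominal denticle band.
3. I will close it enough to indent the intact cuticle, then snip the tails. These handling details need piloting. A slipping or ineffective loop gets slightly more tension, while arrested peristalsis means a gentler tie on another animal.
4. I will set the larva on a thin coat of 0.8% agarose, turn the dish over, wait 30 seconds, and capture 1–2 minutes at 30 frames per second.
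5. I will reject bouts that bend or have fewer than three waves, then extract A1–A7 lengths from the gaps between bands.
6. At A7's dominant frequency f, I will compute multitaper coherence between A7 and each segment and verify its significance. The period is 1/f, and each delay is unwrapped phase in degrees divided by 360f.
7. I will regress delay on segment number. The absolute slope multiplied by f is the model's lag in cycles, probably near 0.1.

The lag is the safer fitting target, because abdominal phases in tied animals are not detectably different from those the nervous system generates alone. That evidence is modest, so I will check how sensitive her conclusion is to the lag. I will flag the period, likely just under two seconds, as constriction-induced, since spontaneous speed may differ. These movies cannot supply thoracic parameters or natural switching rates.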